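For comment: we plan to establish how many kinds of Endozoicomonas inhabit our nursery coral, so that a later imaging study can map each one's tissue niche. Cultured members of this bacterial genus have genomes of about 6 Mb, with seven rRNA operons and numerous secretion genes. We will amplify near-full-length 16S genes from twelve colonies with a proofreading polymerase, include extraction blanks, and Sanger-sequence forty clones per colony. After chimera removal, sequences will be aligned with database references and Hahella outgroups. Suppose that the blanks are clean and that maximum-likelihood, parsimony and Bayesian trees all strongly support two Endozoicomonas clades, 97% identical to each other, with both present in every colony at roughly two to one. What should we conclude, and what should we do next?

Two well-supported clades in every colony certainly look like two resident bacteria. Let's see what else could produce them. Clean blanks argue against reagent contamination, and proofreading errors would not generate the same roughly 45 differences repeatedly. Chimeras have been screened out and would hardly form two consistent groups. Agreement among the trees therefore persuades me that there are two real sequence types.

Getting from sequences to organisms, though, requires the 16S copies within one genome to be nearly identical. We haven't measured that, and cultured relatives carry seven operons. Suppose our bacterium has five copies of one type and two of another, perhaps following horizontal transfer. Every colony would contain both, at about 71 to 29 percent. With forty clones, sampling error is around seven percentage points, so that would look just like roughly two to one. All three tree methods would agree, because they are analysing the same genes.

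Against this, 3 percent is unusually large for copies within a genome, since gene conversion tends to homogenize them, although such divergence does occur. Two species could also coexist throughout a nursery with shared water or parent stock. But separate populations need something to hold their proportions steady across twelve colonies, whereas a shared chromosome does that automatically. I lean modestly towards one organism, without thinking the ratio proves it.

More clones would only sharpen the ratio. Going straight to imaging is risky too, because overlapping probe signals could mean either one cell type or cross-hybridization, and unequal operon expression could even imitate separate niches. We need physical linkage.

So I would report two Endozoicomonas 16S types, with the number of organisms unresolved, and next do long-read sequencing of a bacteria-enriched tissue fraction, using reads that span the operons into their unique flanks. Both types on one chromosome, with a single set of single-copy genes, would mean one kind. Each type in its own distinct genome would mean two. The niche-mapping probes should wait for that answer.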